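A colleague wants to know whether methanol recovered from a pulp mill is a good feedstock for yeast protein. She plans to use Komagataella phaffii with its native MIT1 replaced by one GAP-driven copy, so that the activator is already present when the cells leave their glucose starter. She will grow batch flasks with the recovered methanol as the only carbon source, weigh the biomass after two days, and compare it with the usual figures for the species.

A poor harvest would be blamed on the mill's methanol, although this strain grows slowly on pure methanol too. A lone GAP-driven MIT1 provides too little activator, and transcripts for alcohol oxidase and dihydroxyacetone synthase decline. Formaldehyde also lingers, perhaps adding to the slowdown. A vigorous glucose starter gives no warning of any of this.

If she needs the activator present in advance, she should use two GAP-driven copies, which restore normal growth in this species. Before judging the feedstock, she should confirm copy number in two or three clones and grow them next to a native-promoter control for several days, on pure methanol alone at her intended concentration. Clones that lag call for another copy and a repeat, and a continuing lag calls for the native promoter. Moving the design into Candida boidinii would make matters worse, since one GAP-driven MPP1 copy gives no growth there and three give only slow growth.

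The review's recommendation is to rebuild with two copies and begin the feedstock comparison once that strain matches its control.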